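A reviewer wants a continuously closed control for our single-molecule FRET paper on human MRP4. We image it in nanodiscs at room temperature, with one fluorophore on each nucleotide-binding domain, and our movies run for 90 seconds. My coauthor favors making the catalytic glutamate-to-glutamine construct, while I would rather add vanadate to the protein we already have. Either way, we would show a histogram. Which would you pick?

Run both, and show dwell times beside the histograms, which cannot reveal how long a closure lasts. The mutation stabilizes closed TmrAB for many minutes but buys bovine MRP1 essentially no extra time. Vanadate leaves certain transporters predominantly open. Evidence from other proteins is too thin to choose for yours.

1. Put mutant and wild type in 5 mM Mg-ATP with saturating substrate. Split the wild type and add 1 mM orthovanadate to half.

2. Wait until the closed fraction plateaus in previously unexposed fields, and image without removing ligands.

3. Dim the laser and lengthen frames to around 300 ms so that traces outlast untrapped closures. Note that fleeting openings may go unseen.

4. State how many molecules never close, and exclude them from kinetic analysis.

5. Tabulate occupancy and closed lifetime, using 1/τ_closed = 1/τ_observed − k_bleach. Only permanent signal loss counts as bleaching.

Send the reviewer whichever trap clearly outlasts untreated wild type, quoting exp(−90/τ_closed) as the fraction staying closed throughout. Reaching one half takes about 130 seconds. If both fall short, say so and present closed segments instead.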